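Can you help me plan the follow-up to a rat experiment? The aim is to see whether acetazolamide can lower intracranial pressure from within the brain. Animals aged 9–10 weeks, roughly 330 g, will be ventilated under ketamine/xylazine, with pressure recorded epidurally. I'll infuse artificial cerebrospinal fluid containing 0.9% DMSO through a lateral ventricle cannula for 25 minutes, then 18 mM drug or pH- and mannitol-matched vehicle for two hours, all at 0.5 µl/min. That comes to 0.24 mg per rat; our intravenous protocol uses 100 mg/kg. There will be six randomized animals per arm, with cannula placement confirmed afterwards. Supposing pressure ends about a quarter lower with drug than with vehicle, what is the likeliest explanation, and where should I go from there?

I picture the drug leaving the cannula at 9 nmol/min and mixing with fluid produced at roughly 2–3 µl/min. It bathes the choroid plexus at a few millimolar, far above what carbonic anhydrase inhibition requires, and is replenished until the final reading. The epithelium should therefore still be inhibited when pressure is measured.

Next the drug drains into blood, where it could alter acid–base balance or blood pressure. But even complete escape gives only about 0.73 mg/kg over two hours, roughly 1/140 of the intravenous dose. Much of that would bind the abundant carbonic anhydrase in red cells, which must be almost completely inhibited before CO2 transport suffers. A slight renal effect is possible, but hardly enough to lower intracranial pressure by a quarter, and ventilation prevents a compensatory change in breathing.

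Meanwhile, the brain experiences prolonged anaesthesia and about 73 µl of added fluid. Both could move pressure, but the vehicle animals share them, with pH and osmotic load matched, and the infusion is modest relative to normal fluid turnover. Any local drug-induced vasodilation would tend to raise pressure, so it wouldn't explain the fall.

My likeliest explanation is that acetazolamide acts within the brain, inhibiting choroid plexus carbonic anhydrase and reducing cerebrospinal fluid secretion. I would next measure secretion directly, for example by ventriculo-cisternal perfusion with dextran dilution, since pressure alone doesn't separate production from drainage. Recording arterial pressure and blood gases, with an arm given the same 0.24 mg intravenously over two hours, would document the local action; I expect little effect in that arm. Then I would establish the dose response and duration, and test a model of raised pressure.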